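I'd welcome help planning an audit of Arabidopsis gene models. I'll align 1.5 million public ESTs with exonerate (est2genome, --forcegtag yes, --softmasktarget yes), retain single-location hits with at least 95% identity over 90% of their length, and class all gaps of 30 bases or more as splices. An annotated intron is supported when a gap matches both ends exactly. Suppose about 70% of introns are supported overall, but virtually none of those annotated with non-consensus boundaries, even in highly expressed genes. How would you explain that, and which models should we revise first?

That pattern is almost certainly caused by your alignment settings, so don't revise any models on this evidence.

With --forcegtag yes, exonerate only places introns at GT-AG boundaries. ESTs crossing a real GC-AG or AT-AC intron will be shifted to nearby sites, clipped or filtered out, and so fail your exact-match test however abundant they are. The 70% overall figure is barely affected, since roughly 99% of introns are GT-AG.

Realign with --forcegtag no. Because splice scoring still favours the consensus, also match ESTs directly against the annotated exon-exon junction sequences. Then revise first those models where several independent ESTs cleanly support a different junction.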